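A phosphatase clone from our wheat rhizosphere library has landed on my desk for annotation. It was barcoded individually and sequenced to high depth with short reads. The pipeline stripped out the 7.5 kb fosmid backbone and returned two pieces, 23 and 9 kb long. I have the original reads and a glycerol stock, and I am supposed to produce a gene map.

Before placing these on one line, I need to know what lies between them. It could be a second backbone, invisible because identical copies assemble as one. Two inserts with two backbones would come to 47 kb, comfortably packageable, so having the expected 32 kb of insert settles nothing.

The original reads offer two clues. Vector at all four contig ends would suggest separate inserts, although mixed clones also do that. Median vector depth divided by median insert depth should be near two for a double construct and near one otherwise. Both clues are reasoned from the structure rather than validated, and depth can be biased.

My real effort therefore goes into long reads from a freshly restreaked colony. I will close the circle with vector included and require reads anchored in unique sequence on both sides of each complete backbone. Cutting at a site found only in the vector should then give about 30.5 and 16.5 kb if there are two inserts, or about 39.5 kb if there is one. Two inserts would mean two maps, separate taxonomy and possibly truncated edge genes.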